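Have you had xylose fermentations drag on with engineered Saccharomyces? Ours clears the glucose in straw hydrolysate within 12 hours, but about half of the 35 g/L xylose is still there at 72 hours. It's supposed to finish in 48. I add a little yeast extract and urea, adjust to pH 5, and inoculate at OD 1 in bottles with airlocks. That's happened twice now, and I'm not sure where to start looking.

Slow xylose use is common in straw hydrolysate, and I'd first suspect acetic acid combined with too few cells. At pH 5, over a third of the acid is undissociated and readily enters cells, slowing xylose fermentation much more than glucose fermentation. OD 1 is also a light inoculum, and there is little anaerobic growth once the glucose is gone.

Next time, start at pH 5.8 to 6 with 50 to 100 mM MES, and inoculate at OD 5 to 10 from a fresh preculture containing xylose and about 25% hydrolysate. Keep it at 30 °C with enough shaking to prevent settling.

First measure pH, acetate, lactate and xylitol in your old bottles, if you still have them. Acetate above roughly 3 g/L supports inhibition, while lactate suggests bacteria, which a higher pH would encourage. Substantial xylitol points to a redox imbalance in a xylose reductase strain, which slight aeration can relieve.

To separate the causes, compare higher pH, more cells and both, alongside clean sugars under your current conditions. If clean sugars are also slow, try 5 to 10 g/L yeast extract with 10 mg/L ergosterol and 0.4 g/L Tween 80 for anaerobic growth, and restart from frozen stock. If only the hydrolysate stays slow, dilute it by a third or treat it with activated charcoal to remove phenolics.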